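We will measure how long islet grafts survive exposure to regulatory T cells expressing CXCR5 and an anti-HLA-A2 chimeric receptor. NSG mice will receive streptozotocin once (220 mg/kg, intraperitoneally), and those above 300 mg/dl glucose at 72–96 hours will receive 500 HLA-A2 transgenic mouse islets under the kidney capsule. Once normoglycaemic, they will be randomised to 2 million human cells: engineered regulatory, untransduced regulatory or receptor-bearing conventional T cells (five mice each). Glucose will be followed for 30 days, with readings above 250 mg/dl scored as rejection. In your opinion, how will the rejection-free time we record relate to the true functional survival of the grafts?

My first worry is that the mice's own beta cells could keep glucose normal after the graft has gone. A mouse pancreas holds roughly 1,000–2,000 islets, and I would need something like 20–30% of its beta cell capacity to hold glucose below 250 mg/dl. A dose of 220 mg/kg is strongly ablative and should leave only a few per cent, while the entry threshold removes failed injections. Graft-maintained normoglycaemia does favour recovery, but adult beta cells replicate at roughly 1% a day or less. Even at a sustained 3% a day, a 5% remnant would reach only about 15% over five or six weeks. An occasional incompletely ablated mouse might recover, but I would not expect this across a group.

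Next I wonder about spare graft capacity. Roughly 150–250 mouse islets can control glucose, so half or more of the 500 could be lost before the threshold is crossed. Receptor-bearing conventional cells should destroy a graft over roughly one to three weeks, making that reserve worth days of delay. Slow, partial injury could go unnoticed, although such a graft would still be doing its job.

Finally, could xenogeneic graft-versus-host disease lower glucose through wasting? With 2 million cells in unirradiated mice, it generally takes a month or more, so the conventional cells should reject first. The receptor's target is confined to the graft, and the regulatory cells are much less likely to cause disease.

I therefore expect the recorded rejection-free time to track true functional survival closely, with hyperglycaemia following loss of adequate graft function within a few days. Mice still normoglycaemic at day 30 very probably have working grafts, with survival of at least 30 days, though not necessarily undamaged ones. Removing the graft-bearing kidney at the end and seeing hyperglycaemia return would confirm this in each mouse.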